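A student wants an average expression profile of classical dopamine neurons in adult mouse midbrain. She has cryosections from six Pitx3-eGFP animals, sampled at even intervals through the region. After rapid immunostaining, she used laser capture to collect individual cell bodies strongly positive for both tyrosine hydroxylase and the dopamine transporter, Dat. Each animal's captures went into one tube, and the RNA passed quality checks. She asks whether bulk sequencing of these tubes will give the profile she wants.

The answer follows from how cells reach the tube.

1. Begin with the tissue. Among N cells labelled by Pitx3-eGFP, let a fraction t be Dat-low. These mostly medial neurons make up roughly a tenth of the total, and about half of them are not dopaminergic.

2. Let a be the chance of collecting a Dat-low cell, and b the chance of collecting a Dat-high cell. The tube receives Nta of the former and N(1−t)b of the latter.

3. The Dat-low share of the tube is therefore s = ta/[ta + (1−t)b]. Rearranging gives the relative recovery, a/b = [s/(1−s)]/[t/(1−t)].

4. Assume similar RNA content per cell. A gene expressed at level L in Dat-low cells and H in Dat-high cells then appears at sL + (1−s)H. Its departure from the desired value is s(L−H).

5. Consider when s becomes large. If adult tissue is dissociated and sorted on GFP alone, both groups qualify, and a can greatly exceed b, possibly because long-projecting dopamine neurons survive poorly. The share s can then pass one half, although evidence on its size is thin. Such a pool needs a second identity criterion and a comparison of its composition with counts in sections.

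6. Apply this to the student's tubes. She took cells directly from sections, and each had to stain strongly for tyrosine hydroxylase and Dat. No cell had to survive dissociation, and Dat-low cells did not qualify. Thus a is essentially zero, so s is essentially zero, and the expression in step 4 reduces to H.

She should go ahead with ordinary bulk sequencing. She can prepare one library per mouse, normalise for library size, and summarise expression with the six animals as biological replicates. The result describes laser-captured, Dat-high dopamine neurons, which are the classical population she set out to profile.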